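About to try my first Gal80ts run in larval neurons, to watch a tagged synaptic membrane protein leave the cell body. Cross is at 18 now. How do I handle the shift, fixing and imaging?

I'd start with a fixed time course, including an early sample so you don't miss the exit. In wing discs, two hours of induction can already label scattered single cells, though neurons may differ.

1. Keep the cross at 18 °C and flip it daily. Expect third instars after roughly 7 to 9 days.
2. Move feeding larvae onto prewarmed food in a 29 to 30 °C water bath. Stagger shifts of 2, 4, 6, 8, 12 and 24 hours so you dissect everything together, including unshifted siblings to check leakiness.
3. Fillet in cold, calcium-free HL3, keeping the nerve cord and nerves intact. Fix pinned in 4% formaldehyde for 20 minutes at room temperature.
4. Wash in PBS with 0.1% Triton, block in 5% serum, and stain for the tag overnight at 4 °C. Apply secondary for two hours, with fluorescent anti-HRP to outline neurons.
5. Image cell bodies, nerves and, for motor neurons, the muscle 4 junction in a consistent segment. Use a 63x oil objective, 0.3 µm steps and fixed settings for each region, in about six larvae per time point.

Early signal confined to the cell body is normal, so search at high magnification for perinuclear ER puncta before calling a sample blank. Once you know when it leaves, sample hourly around then, or return larvae to 18 °C after the shortest detectable pulse for a rough chase. If the tag is fluorescent and you want transport speeds, image live fillets at one or two frames per second.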